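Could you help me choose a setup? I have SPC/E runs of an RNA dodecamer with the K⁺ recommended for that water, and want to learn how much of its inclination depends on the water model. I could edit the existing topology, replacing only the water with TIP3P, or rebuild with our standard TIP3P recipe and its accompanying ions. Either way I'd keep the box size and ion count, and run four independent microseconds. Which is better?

Most people would fret about sampling, but four independent runs will let you measure your own noise.

The choice turns on how much each route alters. A standard recipe is a package, and exchanging packages can't tell you which item inside made the difference.

Rebuilding would replace your potassium with a version that makes fewer contacts with phosphates and the major groove. Inclination would probably fall, and you'd charge the whole fall to water. Although few systems have been examined, the ions seem to cause most of that gap, plausibly by screening backbone repulsion.

So edit the topology, which keeps the ions fixed. Then complete the comparison by running both waters with the TIP3P ion set, since the effect of water may depend on which ions it contains. Compare waters within each set, using the central eight pairs, and report an interaction if the two answers differ beyond noise. In every combination, count K⁺ inside the first minimum of the ion–RNA distance distribution, near 3.5 Å, because equal totals can conceal unequal binding. Treat the mismatched pairings purely as controls.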